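Criteria drawn from familiar specimens can disqualify the odd or faint ones. Yeast amyloids, for example, are recognised by a smear on a gel that collapses after boiling. Demanding that pattern misses the toughest, some of which enter the gel only once boiled, probably because heat fragments huge assemblies.

Similarly, certain small immune cells from tumours carry proton currents so tiny that electrical leak distorts them. Standards suited to large currents would probably reject many valid recordings. Either way, the errors all land on one class.

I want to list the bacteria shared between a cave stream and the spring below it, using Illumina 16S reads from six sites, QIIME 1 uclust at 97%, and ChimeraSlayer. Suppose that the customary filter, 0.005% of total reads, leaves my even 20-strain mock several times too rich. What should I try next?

Tightening the filter would mean letting strong positives define what counts as real. My mock strains correspond to the familiar amyloids and large currents, and would pass easily. Bacteria scarce in both the stream and the spring would fail, and I'd list too few shared taxa. But many of my faint signals really are artefacts, so accepting everything won't do.

I'll leave the filter mild, judging it by what nearby cutoffs remove from the water samples, and use the mock for diagnosis. Surplus sequences that are mosaics of its references indicate missed chimeras. Matches to other libraries suggest contamination, which could also fake sharing. Then I'll replace uclust, which can leave hundreds of false OTUs, with UPARSE or mothur, which usually leave far fewer.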